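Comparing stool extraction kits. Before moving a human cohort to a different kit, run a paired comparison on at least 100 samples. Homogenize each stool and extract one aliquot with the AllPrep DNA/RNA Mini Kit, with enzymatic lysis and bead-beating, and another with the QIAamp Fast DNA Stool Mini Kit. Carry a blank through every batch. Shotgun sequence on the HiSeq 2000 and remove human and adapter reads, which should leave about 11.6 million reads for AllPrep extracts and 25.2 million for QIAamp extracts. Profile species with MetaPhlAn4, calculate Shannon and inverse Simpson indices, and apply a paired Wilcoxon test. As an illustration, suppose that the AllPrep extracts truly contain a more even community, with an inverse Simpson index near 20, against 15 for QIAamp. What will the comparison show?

The first thing I notice is that the QIAamp extracts get a little over twice as many reads. Deeper sequencing lets MetaPhlAn4 detect more rare species, which could raise QIAamp's apparent diversity and hide AllPrep's greater evenness. I need to work out whether that effect could be big enough.

At 11.6 million reads, a species contributing 0.1% of the DNA still supplies over ten thousand reads. Only a fraction hit marker genes, but that is ordinarily enough for detection. The species gained by doubling the depth will mostly lie around 0.01% or below. Inverse Simpson is the reciprocal of the sum of squared abundances, so moving from 15 to 20 means lowering that sum from 0.067 to 0.050. If the extra species together made up a generous 0.5% of the community, they would raise the index by only about 1%, from 15 to roughly 15.15. That is far short of the 33% needed.

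Shannon gives rare species more weight, so I'll check it separately. Fifty additional species at 0.01% each would add roughly 0.04. If Shannon's effective species number changed in proportion to inverse Simpson, the real difference would be about 0.3. That is only a rough guide, since one index doesn't fix the other, but depth is again much the smaller effect. Raw species counts would be more vulnerable, and I would subsample to equal depth before comparing those.

I expect the comparison to show higher diversity for AllPrep, with inverse Simpson near 20 against 15 and Shannon very likely higher too. With at least 100 pairs and a reasonably consistent shift, the paired Wilcoxon test should detect it clearly. Better recovery of tough-walled bacteria by enzymatic lysis and bead-beating would be a plausible cause, and the kits should not be treated as interchangeable within the cohort.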